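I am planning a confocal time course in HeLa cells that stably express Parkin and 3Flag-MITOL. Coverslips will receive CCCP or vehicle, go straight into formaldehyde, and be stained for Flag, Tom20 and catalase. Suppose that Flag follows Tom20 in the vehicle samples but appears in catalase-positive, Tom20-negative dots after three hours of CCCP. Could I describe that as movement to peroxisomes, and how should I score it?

You could, and standard colocalization scoring will do. The misleading MITOL signal to remember comes from broken cells. After detergent-free needle homogenization of transiently transfected HeLa cells, a good deal of the protein turns up in the 20,400 × g supernatant, which alone cannot establish where it was in life. Your cells will be fixed intact and never fractionated, so that difficulty does not enter into your measurement. Relocation to peroxisomes is also what MITOL does when mitochondria are depolarized in the presence of Parkin.

Acquire the channels sequentially, with identical settings for both treatments, and use single-stained coverslips to check bleed-through. Make a peroxisome mask from catalase and a mitochondrial mask from Tom20, excluding pixels where they overlap. After subtracting background, calculate the share of each cell's Flag signal within each mask. Score with the treatment labels hidden, and compare CCCP with vehicle across independent experiments. If the peroxisomal share rises as the mitochondrial share falls, report relocation to peroxisomes.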